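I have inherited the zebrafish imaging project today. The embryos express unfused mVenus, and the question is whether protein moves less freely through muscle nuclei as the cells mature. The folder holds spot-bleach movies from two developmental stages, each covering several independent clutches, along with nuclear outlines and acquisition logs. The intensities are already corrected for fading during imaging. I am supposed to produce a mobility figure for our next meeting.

I should simulate the logged bleach and delay, fit one component at each stage, and admit a slow pool only if the residuals demand it. Slow molecules linger in the beam and bleach deeply, so a few percent could drag down a single fitted coefficient while most mVenus moves as before.

Within each outline, with no flux across the edge, I will solve ∂c/∂t = D∇²c − k(x,t)c, tuning the bleach rate k to the first post-bleach profile. I will normalise the output like the data, omit fading, and fit by least squares, tail included.

Next I will try two pools, starting near 50 and 1 µm²/s with 5% slow, and vary those guesses. The extra pool stays only if it removes a mismatch that repeats across clutches, especially in early frames. My figure should show fast D and pre-bleach slow fraction separately, with intervals from resampling clutches.

Reports of this pool conflict, so I cannot assume fish have it. I will cross-check by fluorescence correlation spectroscopy if I can.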